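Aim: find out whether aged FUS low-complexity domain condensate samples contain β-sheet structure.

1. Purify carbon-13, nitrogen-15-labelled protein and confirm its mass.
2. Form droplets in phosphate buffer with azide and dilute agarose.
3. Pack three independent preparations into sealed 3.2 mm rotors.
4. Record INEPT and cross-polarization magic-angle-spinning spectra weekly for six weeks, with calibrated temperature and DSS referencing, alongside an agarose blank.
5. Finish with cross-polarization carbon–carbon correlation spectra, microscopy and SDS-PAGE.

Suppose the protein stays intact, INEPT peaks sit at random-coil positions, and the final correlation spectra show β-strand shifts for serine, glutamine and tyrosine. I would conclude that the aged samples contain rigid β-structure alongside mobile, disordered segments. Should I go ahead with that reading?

The two experiments select different kinds of motion, so I start with what each can support. INEPT favours rapidly moving segments, while cross-polarization favours rigid ones. A cross-polarization signal alone could come from a disordered glassy state, but here the structural claim rests on chemical shifts. β-strand shifts for serine, glutamine and tyrosine, all abundant in this domain, are good evidence of extended backbone structure.

Could those shifts be misread? Agarose carbons fall near the serine signals, but the agarose is dilute and unlabelled, so it should contribute almost nothing to carbon–carbon cross-peaks, and there is a blank. DSS referencing guards against an offset. In any case, β-structure moves alpha and beta carbons in opposite directions, which a uniform offset cannot mimic. Degradation could create mobile peptides or aggregating fragments, but azide limits microbial growth and the protein remains intact.

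I also wonder whether the measurement changes the ageing. Spinning can warm the sample and concentrate droplets against the rotor wall, and agarose might influence nucleation. Temperature calibration addresses heating, sealing limits drying, and the gel should restrain droplet movement somewhat. Any remaining effect would matter for a claim about ageing rates in undisturbed droplets or cells. The conclusion, though, concerns only what these aged samples contain.

Similarly, the spectra cannot establish whether rigid and mobile segments belong to the same chains, or whether the β-structure lies inside droplets or in fibrils growing from them. Nor do their raw intensities give the fraction in each state. The proposed reading requires none of that, only that both are present in the sample.

I would go ahead with that reading as stated. Given those results, I am confident there is little risk in concluding that the aged samples contain rigid β-structure alongside mobile, disordered segments.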